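The A2A adenosine receptor has a long cytoplasmic tail that looks ideal for a purification tag. A large tag there makes the receptor much less sensitive to agonist, probably by obstructing its G protein, although antagonist binding is normal. Moved outside the cell, the tag is tolerated.

In general, the two ends of a molecule do different jobs, and an attachment that is harmless at one can block a partner at the other. Users of our imaging facility meet this choice in requests like the following.

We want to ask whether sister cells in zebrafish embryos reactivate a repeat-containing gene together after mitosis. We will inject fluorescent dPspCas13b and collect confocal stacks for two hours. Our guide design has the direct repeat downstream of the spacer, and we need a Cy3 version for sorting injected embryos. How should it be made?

Think of the direct repeat as the receptor's cytoplasmic side, and dPspCas13b as the partner needing access. Cy3 on the repeat end can extinguish RNA labelling, probably because the repeat no longer folds or is recognised properly. Embryos would pass your fluorescence sort, yet both sisters would appear inactive.

We advise modifying only the free spacer end. For PspCas13b, request Cy3 at the 5′ end and write "repeat unmodified, 3′-OH" on the form. The supplier can add the dye as the final phosphoramidite, deprotect mildly and purify by HPLC. If you switch to RfxCas13d, the arrangement reverses and modifications go at the 3′ end. Before booking long sessions, compare your guide with unmodified and non-targeting versions, scoring nuclear puncta in the protein channel, since Cy3 brightness establishes only delivery.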